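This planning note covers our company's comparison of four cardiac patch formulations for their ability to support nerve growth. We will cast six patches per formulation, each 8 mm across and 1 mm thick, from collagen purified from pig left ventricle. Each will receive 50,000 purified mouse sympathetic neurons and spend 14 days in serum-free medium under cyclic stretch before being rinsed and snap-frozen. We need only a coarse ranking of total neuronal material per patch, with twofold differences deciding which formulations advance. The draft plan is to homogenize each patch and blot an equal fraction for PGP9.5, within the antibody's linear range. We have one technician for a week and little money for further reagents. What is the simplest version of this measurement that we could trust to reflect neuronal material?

The main question is whether anything besides the seeded neurons could supply PGP9.5. Pig ventricle is innervated, and the protein is conserved enough that an antibody may recognize both species. However, PGP9.5 is largely soluble and cytosolic, and these patches are made from purified collagen rather than whole or merely decellularized tissue. Carryover sufficient to rival 50,000 neurons rich in this protein is unlikely. Purified cells and serum-free medium leave little other source.

The collagen could interfere in another way, since it will dominate total protein. Normalizing to protein would therefore mostly measure scaffold, but loading equal fractions avoids that. Collagen chains also run well above PGP9.5, which is about 25 kDa. Formulations might trap the marker differently, although a small soluble protein should be released well by thorough homogenization in hot, reducing SDS buffer.

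Two weeks of stretch could detach or kill more neurons on some formulations, but that is part of the performance being ranked. Dead cells should lose most of their soluble protein to the medium and rinse. Stretch or stiffness might also alter PGP9.5 expression, though a twofold shift in such an abundant, constitutive protein without a change in neuronal mass seems unlikely. The blot cannot distinguish cell bodies from neurites, which is acceptable because the target is total material.

The draft plan is therefore the version to use. Homogenize each whole patch in the same volume of SDS buffer, blot equal fractions within the linear range, and rank formulations by mean band intensity. Because the samples will probably need two gels, put three patches from every formulation on each and compare within blots. This should fit the week, and confidence is fairly high that clear twofold differences will reflect neuronal material.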